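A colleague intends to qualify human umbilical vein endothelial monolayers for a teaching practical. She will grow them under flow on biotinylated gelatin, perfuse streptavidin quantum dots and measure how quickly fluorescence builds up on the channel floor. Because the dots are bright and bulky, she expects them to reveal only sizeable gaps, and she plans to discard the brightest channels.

**Review:** On resting rat microvascular endothelium, streptavidin dots give roughly fourfold higher apparent permeability than the smaller protein avidin, so brightness need not mean gaps. Whether they cross, cling or lodge inside cells is unresolved. The effect isn't established in human cells, so she should check for it by running FITC-avidin in sister channels. A workable test of junctions is to look for faster avidin accumulation along cell borders, with a stimulated channel for comparison. She should list dots separately as apparent permeability and discard channels only on the protein evidence.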